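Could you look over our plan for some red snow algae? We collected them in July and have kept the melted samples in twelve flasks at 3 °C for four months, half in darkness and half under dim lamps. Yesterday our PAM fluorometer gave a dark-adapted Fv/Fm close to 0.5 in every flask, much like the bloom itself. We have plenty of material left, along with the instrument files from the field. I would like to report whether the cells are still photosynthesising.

Run a rapid light curve on each flask before calling it active. Fv/Fm gives the potential efficiency of whatever photosystem II still fluoresces, and stored algae can hold 0.5 with no measurable electron transport. All twelve flasks could agree and still mislead you.

1. Dark-adapt each sample for the same period, at least five minutes, and record Fv/Fm.
2. Apply nine 20-second steps of rising irradiance E, reaching a level that saturates fresh snow algae.
3. From steady fluorescence F and pulse maximum Fm′, calculate relative electron transport as rETR = 0.5 × E × (Fm′ − F)/Fm′.
4. If there is a response, fit rETR = E/(aE² + bE + c). Compare rETRmax = 1/(b + 2√(ac)) with any curves in your field files.
5. If there is none, test a filtered blank and active algae before reporting transport as undetectable.

Count pigmented, unpigmented and collapsed cells as a cross-check, noting chytrids. Unresponsive cells may be dormant, so repeat the curves over at least a week in favourable conditions. For now, report only that variable fluorescence persists.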